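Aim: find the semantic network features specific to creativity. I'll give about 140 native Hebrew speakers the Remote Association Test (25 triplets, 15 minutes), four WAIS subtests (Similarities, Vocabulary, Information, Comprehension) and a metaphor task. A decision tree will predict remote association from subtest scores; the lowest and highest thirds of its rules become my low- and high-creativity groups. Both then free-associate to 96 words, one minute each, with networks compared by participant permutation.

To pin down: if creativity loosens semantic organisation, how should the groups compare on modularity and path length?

Let's follow one person into a group. The tree takes their Similarities, Vocabulary, Information and Comprehension scores and assigns a predicted remote association score. Two people with identical WAIS profiles land in the same leaf, even if one solves five triplets and the other twenty. Our groups are therefore defined by verbal intelligence, and the part of remote association performance that the WAIS cannot predict is exactly what we discard.

How much does that matter? If the subtests correlate with remote association at roughly 0.4 to 0.5, they explain about a fifth of its variance, yet they supply all of our group assignment. The extreme thirds could easily differ by well over a standard deviation in verbal ability. Vocabulary and knowledge directly affect which associations people produce, so this could account for an entire network difference. A shared language doesn't cancel it, and participant permutation only tells us that the groups differ. Nor would a difference on the metaphor task rescue us, since that also draws on verbal ability.

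There is a related imbalance in output. More verbally able people will probably give more responses per minute, reaching rarer associations that bridge categories. That could shorten paths and lower modularity even with the same underlying organisation.

If creativity loosens semantic organisation, we predict lower modularity and shorter average paths in more creative people. We may well see that pattern here, but it would describe higher against lower verbal intelligence groups and could not identify anything specific to creativity. We should instead group people by observed remote association scores after regressing out the WAIS scores, or match high and low scorers on the WAIS, ideally adding a divergent thinking measure. We should then use equal numbers of earliest responses per word and permute within ability strata. Lower modularity and shorter paths surviving those steps would support the hypothesis.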